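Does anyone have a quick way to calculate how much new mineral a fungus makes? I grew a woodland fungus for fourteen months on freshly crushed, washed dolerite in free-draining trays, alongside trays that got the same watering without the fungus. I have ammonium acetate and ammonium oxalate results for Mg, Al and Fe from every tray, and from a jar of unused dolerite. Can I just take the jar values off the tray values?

Best answer: Use your fungus-free trays as the reference. Crushing probably leaves surfaces and fines that dissolve in both reagents, and this reactivity survives washing but fades with leaching. Your jar could therefore yield more than your trays, giving a negative answer even if minerals formed.

List starting and final amounts as acetate-extractable and oxalate-extractable pools. For each element, calculate the fungal mean minus the fungus-free mean, with uncertainty from replicate trays. That gives the fungus's relative effect on extractability. These extractions alone cannot tell you how much new mineral formed.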